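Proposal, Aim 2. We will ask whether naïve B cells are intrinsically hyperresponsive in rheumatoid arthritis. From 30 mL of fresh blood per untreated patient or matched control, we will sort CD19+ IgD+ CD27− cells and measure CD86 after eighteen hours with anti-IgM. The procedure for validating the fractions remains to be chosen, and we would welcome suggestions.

Review. The word "intrinsically" assumes that one selection rule delivers the same kind of cell from both groups. But illness can change what else satisfies a rule, and a population average then moves even though no cell type behaves differently. Your gate may admit memory cells, which generally activate more readily. An excess in patients would appear to confirm your hypothesis.

The evidence is inconsistent across laboratories. Memory content can approach a third, and track disease, when gates are applied computationally to sequencing-based protein measurements. Physical sorts from healthy people appear considerably cleaner, a discrepancy still unresolved.

Please measure it in your own material. Since restaining for the sorting markers cannot confirm identity, sequence receptors from each donor's unstimulated fraction. Report isotype and the number of mutations per sequence. In arthritis, naïve-gate cells may carry a couple of mutations, against a dozen or so in memory cells, so a simple mutated/unmutated score could exaggerate contamination.

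I would budget for CD20, CD21 and CD24 gates only as a contingency for proven contamination. They reduce recovery, are untested on a sorter or in autoimmunity, and do not abolish disease confounding. If memory content differs between groups, include it in sensitivity analyses before claiming an intrinsic effect.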